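Glance at extracts of kidney cells lacking the protein Rac1, and you might call their contraction regulator, RhoA, normal. Yet it is overactive just before division, and cells at other stages swamp that excess.

Likewise, an enzyme processing fluorescent ATP can seem to skip a shape change, probably because the brightening from that step coincides with dimming as product leaves. In each case, one reading blends unlike responses.

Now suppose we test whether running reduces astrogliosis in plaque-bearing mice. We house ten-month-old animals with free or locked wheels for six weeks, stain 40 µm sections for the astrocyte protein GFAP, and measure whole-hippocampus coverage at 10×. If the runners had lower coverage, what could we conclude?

We too would be adding up different populations, letting one conceal another. Astrocytes clustered at plaques are our cells about to divide. The remainder dilute their signal and, if they lose GFAP, subtract from it like the departing product. We might credit running with calming clusters that it never touched.

Indeed, plaque-bearing mice can score below wildtypes despite clear focal astrogliosis. Findings vary between labs, so include wildtypes and check. Size-filter the same thresholded mask, starting at 1400 µm² and settling the cutoff on pilot images. Then report clustered and total coverage for each hippocampal subregion, because they can disagree in sign. Claim reduced focal astrogliosis only if clustered coverage falls.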